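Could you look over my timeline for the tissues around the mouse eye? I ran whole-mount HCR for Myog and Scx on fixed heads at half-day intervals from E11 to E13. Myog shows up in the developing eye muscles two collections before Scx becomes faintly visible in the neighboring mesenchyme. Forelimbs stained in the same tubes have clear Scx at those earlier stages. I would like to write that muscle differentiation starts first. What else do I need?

Repeat the HCR for both genes on serial fresh-frozen sections through the orbit, and take your onset dates from those. Intact fixed heads can hide faint early transcripts in facial mesenchyme, making the weaker gene seem later. Bright forelimbs cannot vouch for a blank orbit, and neither can adding probe.

Freeze unfixed heads in OCT, cut at 12–20 µm, and fix on the slide. Include every stage that looked blank, going younger until sections are negative. Require signal above adjacent no-probe controls in several embryos. If both genes emerge together, leave their order unresolved.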